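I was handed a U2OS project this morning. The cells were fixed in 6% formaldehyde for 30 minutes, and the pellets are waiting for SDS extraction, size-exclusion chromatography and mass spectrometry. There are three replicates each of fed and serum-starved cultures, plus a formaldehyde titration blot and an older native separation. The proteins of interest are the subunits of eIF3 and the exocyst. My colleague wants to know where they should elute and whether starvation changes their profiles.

My first question is whether I can predict from assembled size. That goes wrong when fixation leaves too few links for a complex to withstand SDS, a particular risk in or facing the mitochondrial matrix. I would expect monomers for the small mitoribosomal subunit or most of Complex I. But my targets are eIF3 and the exocyst. Both are exposed to the cytosol, and both generally survive this treatment. I can proceed normally and expect early elution, since each weighs several hundred kilodaltons.

First, I will read the titration blot, looking for tubulin mostly above dimer size and GAPDH mostly at tetramer size or below. These markers report on the cytosol, which is the compartment I need, so there is no reason to add a mitochondrial one.

Second, I will extract in 4% SDS at 37 °C or below and run a 1,000 Å column in 0.2% SDS. Its range of roughly 8 kDa to 2 MDa suits the job. My standards will run in the same buffer, because denaturation alters apparent size. Only the collected fractions will be heated to 95 °C to reverse the links before digestion.

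Third, I will divide the apparent mass of each peak by that protein's monomer mass. I expect values well above two. Void peaks and ratios of about two or less will stay out of any interaction prediction.

Fourth, I will compute Pearson correlations for all pairs of subunit profiles in each complex and take the median. I will read this alongside peak position, since many exocyst subunits are similar in size and would also travel together as monomers.

Fifth, I will check that the same subunits co-elute in the older native run.

Then I can compare fed and starved cultures directly, reporting changes in peak position or assembled fraction that are consistent across replicates.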